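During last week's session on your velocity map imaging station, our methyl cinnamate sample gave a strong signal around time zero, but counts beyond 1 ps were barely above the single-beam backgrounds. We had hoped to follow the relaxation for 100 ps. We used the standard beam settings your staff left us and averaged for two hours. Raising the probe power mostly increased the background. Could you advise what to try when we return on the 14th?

The most likely explanation is that our standard probe wavelength cannot ionize methyl cinnamate once it relaxes. Cinnamates can pass rapidly through a dark singlet into low-lying triplets, which need considerably more photon energy to ionize. Extra power would then mostly add background, as you saw, while the strong peak at time zero can come from multiphoton ionization during pulse overlap.

For the 14th, we suggest a shorter probe wavelength. Around 200 nm is worth trying for the dark singlet, though it may fall short because an nπ* state ionizes mainly to a higher cation state with the same lone-pair hole. The relaxed triplet will probably need vacuum ultraviolet, such as 160 nm. Please send us your run numbers now so we can check the settings and confirm which wavelengths we can provide.

Start with a long-lived reference to check overlap out to 100 ps. If that signal also vanishes, we need to realign. Then confirm that the pump lies within your sample's gas-phase absorption, which is blue-shifted from solution, and lower both powers until single-beam counts are small. Before scanning fully, compare delays of minus 5, plus 2, 10 and 100 ps, with interleaved backgrounds. Collecting parent ions first helps, since mass selection rejects much of the background.

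If nothing appears within about half an hour, use the session to measure the fast decay. A nanosecond 193 nm probe would be a good follow-up for establishing whether a triplet forms. Transient absorption in hexane could also reveal steps our probe misses, though lifetimes may differ in solution.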